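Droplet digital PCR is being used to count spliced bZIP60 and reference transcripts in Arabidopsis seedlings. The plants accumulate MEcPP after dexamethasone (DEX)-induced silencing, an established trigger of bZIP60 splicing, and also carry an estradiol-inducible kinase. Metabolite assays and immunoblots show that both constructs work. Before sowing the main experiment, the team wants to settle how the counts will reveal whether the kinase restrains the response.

A simple treated-to-control ratio could make an inactive kinase look protective. Estradiol can reduce spliced bZIP60 in the parental silencing line too, with silencing and MEcPP unaffected.

Under DEX, let estradiol multiply reference-normalized counts by e, and the kinase by k. The estradiol-to-vehicle ratio is then e × k in the kinase line and e in the parent. Dividing the first ratio by the second isolates k.

Sow those four DEX groups before any unstressed controls, and test the genotype × estradiol interaction on log2 normalized counts. Suppression is poorly characterized, so measure e in the same run.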